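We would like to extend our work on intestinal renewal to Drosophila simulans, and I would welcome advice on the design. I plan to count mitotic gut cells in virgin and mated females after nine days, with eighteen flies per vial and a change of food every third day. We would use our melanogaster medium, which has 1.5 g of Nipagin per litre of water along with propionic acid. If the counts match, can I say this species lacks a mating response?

First make sure the two groups really live on comparable food. In one facility's Drosophila cultures on preserved cornmeal, malt and syrup medium, virgin female vials repeatedly grow a mucous film, which probably boosts gut renewal. If your simulans vials behave likewise, a raised virgin baseline could pass for a missing response.

Watch several vials per group daily through your nine-day routine, and keep the medium if no film forms. If it does, test 3 g of Nipagin per litre of water beside the usual dose in both groups, matching solvent. Record film, mitoses, survival and egg laying by vial, and compare mitoses in film-free mated vials across doses.

"How much can I count on the extra Nipagin, and what if it doesn't work?"

You can count on it only as a recipe worth testing, since its benefit has not been established. Adopt it for both groups if film and virgin mitoses decline without side effects. If film lingers or the dose affects the flies, give both groups fresh standard medium every one or two days and inspect again.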